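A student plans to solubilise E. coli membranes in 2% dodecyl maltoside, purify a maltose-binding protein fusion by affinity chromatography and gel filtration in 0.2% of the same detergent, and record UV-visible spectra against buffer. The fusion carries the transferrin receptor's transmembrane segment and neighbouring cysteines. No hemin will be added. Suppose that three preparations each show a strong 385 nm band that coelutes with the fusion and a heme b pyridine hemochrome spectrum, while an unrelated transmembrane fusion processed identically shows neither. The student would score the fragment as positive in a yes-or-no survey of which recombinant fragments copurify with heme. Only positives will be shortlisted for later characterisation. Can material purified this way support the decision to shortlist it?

The claim at stake is only that this recombinant fragment copurifies with heme, so the issue is whether the procedure could produce that result regardless of the fragment.

The detergent is the first candidate. Heme is hydrophobic, E. coli membranes supply it, and dodecyl maltoside micelles could carry it through gel filtration near a membrane protein. A 385 nm band would not settle the matter, since both cysteine-ligated ferric heme and free hemin can absorb in that region, and a buffer blank would not subtract heme picked up from the cells. However, the unrelated transmembrane fusion also carries a micelle and passes through the same steps, yet shows no heme. That argues directly against the detergent, tag or resin being sufficient.

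A contaminating respiratory cytochrome is another possibility. Intact cytochromes would be expected to give a Soret band nearer 410 nm or above, and general carryover should appear in the control too. Scattering or an unrelated chromophore might distort the near-UV spectrum, but neither would explain a heme b pyridine hemochrome.

The comparison could also mislead if heme were present in both samples but visible in only one, for example because the cysteines alter its spectrum. The hemochrome assay deals with this, because alkaline pyridine replaces the native ligands and reports heme largely independently of its original environment. Modest differences in yield would hardly turn a strong signal, seen in three preparations, into none by either method.

It remains possible that the cysteines capture heme after lysis, or that the intact receptor never binds it in a mammalian cell. Even then, the fragment would have copurified with heme, and the origin and relevance of the binding are matters for the later characterisation. Conversely, this much detergent could strip weakly bound heme, especially with no hemin added. That limits what a negative in the survey means, but cannot undermine a fragment that retained its heme.

Given the supposed results, material purified this way supports the decision. The student should score the fragment as positive and shortlist it as planned.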